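Segmenting a worm's track is supposed to reveal sustained bouts of roaming and dwelling. I've been reading how assuming Gaussian scatter spoils this. The model considers extreme frames almost impossible, so it accounts for them by switching state, and minutes of steady behaviour break into seconds.

My other reading was on enzyme crystals. Tell the software that a site contains zinc when it holds manganese, and it explains the missing electrons by making the atom seem more mobile or partly absent. Both programs obey a mistaken instruction and distort something else to match the data.

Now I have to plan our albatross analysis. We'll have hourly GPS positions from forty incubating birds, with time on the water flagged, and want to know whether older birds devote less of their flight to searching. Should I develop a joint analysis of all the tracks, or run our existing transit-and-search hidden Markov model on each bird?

My instruction would be "there are two behaviours", corresponding to the Gaussian or the zinc, and the time budget is what would give. Seals that search broadly can have much of that movement called transit. If albatrosses do too, older birds sweeping larger areas would falsely seem to search less. Individual fits would still offer one search scale apiece, with definitions that no longer match. And the worm remedy, heavier tails, wouldn't supply a missing behaviour.

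I'll take the joint route, comparing a pooled two-state model with one containing focused search, broad search and transit. After about 25 starts each, I'll plot the labels on the tracks. The third state earns its place if it forms coherent stretches and restricts transit to rapid, directed flight. Then I'll check whether any age effect survives in total search.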